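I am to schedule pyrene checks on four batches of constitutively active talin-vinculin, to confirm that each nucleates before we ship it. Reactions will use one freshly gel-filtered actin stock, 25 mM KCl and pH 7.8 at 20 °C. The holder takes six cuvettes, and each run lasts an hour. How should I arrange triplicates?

Stray oligomers in old actin would be the usual concern, but this stock will be freshly gel-filtered.

I also notice that I'm judging activity away from native conditions. That can mislead when an inhibitory condition is brought to its cellular level without others that offset it. For this pair, raising KCl to 75 mM in a cool, alkaline assay erases nucleation, probably through charge screening, and would have me reject good batches.

But that requires the extra salt. Mine stays at 25 mM, where nucleation is strong at 20 °C and pH 7.8, so the ordinary assay answers the question. I'll book three runs, each holding all four batches and two actin-only cuvettes. I'll divide each maximum slope by that run's actin-only mean, and report three ratios per batch.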